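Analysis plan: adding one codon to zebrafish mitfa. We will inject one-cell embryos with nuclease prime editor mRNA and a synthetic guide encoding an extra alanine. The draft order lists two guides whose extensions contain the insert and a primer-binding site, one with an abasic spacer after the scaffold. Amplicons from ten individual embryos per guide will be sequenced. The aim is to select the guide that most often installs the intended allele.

We will add a pegRNA with about 13 nt of downstream homology templated between scaffold and insert. We expect it to give several times more exact insertions, because both drafted guides leave the second junction to error-prone end joining.

The primary endpoint will be yield, defined per embryo as exact reads divided by all reads. Precision, exact reads divided by edited reads, will not decide selection: the spacer suppresses scaffold copying and can raise precision without adding exact alleles. Because published evidence covers few loci, our measured yields will settle the choice.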